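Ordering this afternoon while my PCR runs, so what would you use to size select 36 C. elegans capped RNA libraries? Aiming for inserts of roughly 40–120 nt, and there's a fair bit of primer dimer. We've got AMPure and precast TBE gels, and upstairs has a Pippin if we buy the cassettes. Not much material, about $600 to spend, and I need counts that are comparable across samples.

I'd pool the libraries and size select on your TBE gels, assuming they're already indexed. Pooling gives every sample the same cut, which keeps counts comparable, and makes scarce material easier to recover. AMPure alone won't cleanly separate adapter dimer from your shortest inserts.

Order SYBR Gold, a 20 or 25 bp ladder, Spin-X filters, GlycoBlue and low-bind tubes, skipping whatever you have. Buying small packs should keep you near or under budget.

1. Work out your window by adding the full adapter length. With about 120 bp of adapters, you want 160 to 240 bp, with dimer near 120. Dual indexes and UMIs shift both upward.

2. Pool equal amounts of product in that window, measured on a TapeStation or from an analytical gel, since Qubit and qPCR also count dimer. Keep half of each library in reserve.

3. Concentrate the pool with 1.8 volumes of AMPure and elute in 20 µl.

4. Run it in two or three lanes of one native 6% TBE gel at 145 V for about an hour, watching the dyes. Stay below roughly 500 ng per lane, because overloading smears dimer into the product. Stain and cut all lanes together under blue light.

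5. Crush the slices and soak overnight in 400 µl of 0.3 M sodium acetate. Filter, precipitate with GlycoBlue and 1 ml of ethanol, wash and resuspend in 12 µl.

6. Check the size and quantify by qPCR. Repeat the gel if dimer exceeds a few percent, because it clusters preferentially.

The Pippin is the better buy if you'll be comparing these with later batches, since its cuts are more reproducible. One 3% cassette would take the whole pool, but check which model is upstairs before ordering.

As your PCR is still running, resist adding extra cycles. Overamplified libraries form heteroduplexes that migrate slowly and can carry dimer into your slice.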